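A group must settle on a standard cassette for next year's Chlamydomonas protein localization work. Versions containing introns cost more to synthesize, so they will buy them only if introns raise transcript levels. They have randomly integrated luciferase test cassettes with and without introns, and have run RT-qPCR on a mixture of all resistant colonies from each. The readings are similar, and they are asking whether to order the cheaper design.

The purchase depends on what those readings represent. Suppose a fraction f of colonies express at mean level m, and the assay adds background b. A mixture then reads f × m + b, so the measured ratio between designs is

R = (f₁ × m₁ + b)/(f₀ × m₀ + b).

In Chlamydomonas, f is often small. Once both products fall below b, R tends toward one even when the designs differ severalfold. Colony number appears nowhere, so larger mixtures cannot help.

The remedy is to raise f. Screen equal numbers for luciferase, starting near 160 per design. If expressers are scarce, retest each design's best five, combine equal cell numbers, and repeat RT-qPCR on DNase-treated RNA. With f near one and m well above b, R approaches the ratio between top expressers. Replicate with independent transformations, then choose using that ratio, the fraction expressing and unselected pool activity, each reported separately.

This is a working model with thin support, and labs' findings differ. Before ordering, verify that amplification clears parental and no-reverse-transcriptase controls and that mRNA follows luminescence.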